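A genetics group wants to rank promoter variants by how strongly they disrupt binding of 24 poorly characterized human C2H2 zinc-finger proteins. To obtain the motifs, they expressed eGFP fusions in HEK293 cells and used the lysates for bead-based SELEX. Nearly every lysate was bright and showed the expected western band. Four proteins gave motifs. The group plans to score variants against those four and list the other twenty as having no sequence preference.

A hasty ranking would miss variants affecting proteins that can bind specifically but failed in lysate.

**1. Why are the twenty negatives inconclusive?**

Protein source strongly affects whether zinc-finger arrays yield motifs. Expect success about half the time from wheat germ extract, one time in six from human lysate and one in ten from E. coli-based translation. A native host, brightness and a correct band do not establish binding activity.

**2. What should come before variant scoring?**

Remake the twenty in wheat germ. Clone them into an SP6 vector with N-terminal eGFP, adding array-only versions of large proteins. Allow 5 µL of coupled transcription-translation reaction per selection per cycle. Capture on anti-GFP beads, wash, and select in zinc-supplemented buffer. Include known binders from both sources in one batch, since the expected advantage is approximate.

**3. Which results can enter the ranking?**

Use enriched motifs confirmed by an independent assay or, failing that, a replicate. The four lysate motifs qualify on the same terms. Report the remaining proteins as unresolved, although some may truly lack specificity.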